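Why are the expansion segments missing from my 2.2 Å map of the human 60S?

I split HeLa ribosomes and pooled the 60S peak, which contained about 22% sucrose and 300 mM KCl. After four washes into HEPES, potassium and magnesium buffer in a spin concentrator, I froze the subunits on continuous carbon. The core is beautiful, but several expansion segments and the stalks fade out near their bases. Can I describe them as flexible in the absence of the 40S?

Free ribosomal subunits can lose their peripheral order during preparation while still giving a superb core, even on continuous carbon. Your washes removed the sucrose, which helps contrast but can leave subunits aggregated or partly denatured. Before claiming flexibility, repeat the preparation with sucrose present both in the concentrator and on the grid.

1. Dilute a fresh pool once, sixfold, to 12% sucrose and 90–100 mM KCl. Each solute's concentration in the diluent is (6 × target − pool)/5, so yours needs 10% sucrose and, for a 100 mM target, 60 mM KCl. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Concentrate by ultrafiltration to about 2 µM, with no further washes or gel filtration. You can snap-freeze this stock.
3. Just before plunging, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM subunits in 1.2% sucrose. If you use another dilution, adjust the sucrose separately.
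4. Apply 4 µL to glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.
5. Reconstruct both datasets from equal numbers of particles and filter both maps to about 6 Å. Check whether the weak regions share a face that could have touched an interface.

Density that returns points to preparation damage. Expect the L1 stalk and expansion segments to remain blurrier than the core, because they do also move.

The evidence is limited to a few human 60S preparations, and protection at the membrane or air–water interface is only a proposed explanation. Screen around 1.2% for aggregation and contrast. If you can, use tomograms to check ice thickness, particle depth and crowding at hole edges.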